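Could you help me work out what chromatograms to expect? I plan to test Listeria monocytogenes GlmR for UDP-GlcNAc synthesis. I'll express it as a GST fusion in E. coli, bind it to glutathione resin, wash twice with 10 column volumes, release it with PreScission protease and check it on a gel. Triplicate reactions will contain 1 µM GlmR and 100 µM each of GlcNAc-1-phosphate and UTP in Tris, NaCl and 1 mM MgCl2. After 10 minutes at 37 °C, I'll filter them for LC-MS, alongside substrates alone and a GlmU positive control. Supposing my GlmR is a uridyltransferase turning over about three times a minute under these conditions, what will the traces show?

The reaction converts GlcNAc-1-phosphate and UTP into UDP-GlcNAc and pyrophosphate, one for one. At three turnovers a minute, 1 µM enzyme makes about 30 µM product in 10 minutes. Substrate depletion and accumulating pyrophosphate may lower that somewhat, but tens of micromolar is easily detected by LC-MS.

In negative mode, extract the singly deprotonated ions at about m/z 606.07 for UDP-GlcNAc, 300.05 for GlcNAc-1-phosphate and 482.96 for UTP. These compounds ionise differently, so compare each peak with the same peak in the other samples.

One thing to weigh is carry-over of E. coli's own GlmU through a single affinity step. At roughly tens of turnovers per second, a few parts per thousand could give a similar signal without being obvious on a gel. GlmU has no particular affinity for glutathione resin, though, and with GlmR active as you suppose, carry-over could only add to a product peak that is already there. It would matter when arguing backwards from the peak to GlmR's activity, for which an identically purified active-site mutant is the useful comparison.

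For substrates alone, expect two full-sized substrate peaks and essentially no UDP-GlcNAc. The GlmU control, at a comparable enzyme concentration, should give a larger product peak and greater substrate loss than GlmR, although it may stop at equilibrium without pyrophosphatase. All three GlmR reactions should show a clear new peak at m/z 606.07, at the same retention time as the GlmU product and corresponding to roughly 20–30 µM UDP-GlcNAc, with both substrate peaks falling to about 70–80% of their control areas.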